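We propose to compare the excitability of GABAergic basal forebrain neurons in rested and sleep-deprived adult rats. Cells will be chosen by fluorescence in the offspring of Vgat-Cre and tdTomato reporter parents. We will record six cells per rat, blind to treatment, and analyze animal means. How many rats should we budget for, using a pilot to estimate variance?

Review. Pseudoreplication is the usual objection, but analyzing animal means answers it. My concern is that the reporter is present from conception. An inherited switch that never resets records every episode of driver activity, including those a cell has outgrown. Your pilot could therefore estimate the variance of a mixed population, and more rats would only make you surer of an effect that might belong to cholinergic cells.

In rats this is a suspicion. In mouse basal forebrain, a Vgat-Cre cross can label most cholinergic neurons, making virus preferable, whereas ChAT-Cre crosses usually match virus for specificity. Even there, labs disagree, so check your animals with ChAT staining and Vgat in situ hybridization before fixing numbers.

Budget for a pilot using Cre-dependent AAV in adults. The mouse recipe is about 30 nl, with recording four weeks later, and you will need to establish rat volumes and coordinates. Calculate group sizes from cells whose labeling passes those checks.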